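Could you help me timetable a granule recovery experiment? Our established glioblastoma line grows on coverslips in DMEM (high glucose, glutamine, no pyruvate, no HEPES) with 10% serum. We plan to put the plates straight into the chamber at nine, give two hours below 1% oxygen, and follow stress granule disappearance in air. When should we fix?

Going straight from culture to challenge made me check your recipe, since a routine nutrient can stifle a response and leave no recovery to follow. For hypoxic granules in these cells, the known offender is sodium pyruvate, and its presence would mean booking a medium change for eight o'clock. Your DMEM is made without it, so start at nine as planned.

Remove half the medium, flush for ten minutes, and reflush at ten o'clock. Fix the first coverslips the moment you open the chamber at eleven, along with normoxic controls. Granules dissolve within about 15–30 minutes, so sample closely at first: 5, 10, 15 and 30 minutes, then 60 and 120. Your last fixation will be at one.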